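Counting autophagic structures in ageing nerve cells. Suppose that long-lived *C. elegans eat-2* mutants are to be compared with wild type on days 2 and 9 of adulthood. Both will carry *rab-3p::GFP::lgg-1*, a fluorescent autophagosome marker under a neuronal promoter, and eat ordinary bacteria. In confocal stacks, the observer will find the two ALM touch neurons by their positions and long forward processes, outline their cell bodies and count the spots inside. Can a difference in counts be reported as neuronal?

A measurement belongs to the cells from which it was collected. A promoter's specificity becomes critical when the promoter is the only thing connecting a whole-animal result to a tissue.

That is the difficulty with *rab-3p::sid-1*, a transgene meant to confine RNA interference to neurons. In *eat-2; sid-1* worms it makes the intestine responsive as well, so a lifespan change is attributed to neurons, intestine or both until the gut is excluded. Such strains are checked on intestinal *elt-2* RNA interference beside their unrescued parent and a fully responsive strain.

Here, each count comes from inside a neuron recognized by its anatomy, and no gene is being knocked down. A *rab-3* reporter does become visible in the wild-type intestine from about the fifth day of adulthood, but intestinal fluorescence lies outside the outlined cell bodies. It cannot change which cell is being scored.

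Proceed with the ordinary imaging design. Keep acquisition settings constant, count blind to genotype and treat each worm as one replicate. Report the result as autophagosome marker spots per ALM cell body.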